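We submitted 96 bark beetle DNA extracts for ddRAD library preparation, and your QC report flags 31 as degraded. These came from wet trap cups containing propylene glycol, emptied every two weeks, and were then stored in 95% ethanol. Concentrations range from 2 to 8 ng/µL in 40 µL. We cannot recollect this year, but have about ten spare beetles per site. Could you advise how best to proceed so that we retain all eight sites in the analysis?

I would re-extract from the spare beetles at the worst affected sites and run a small pilot before committing all 96. Two weeks in glycol, especially if diluted by rain, probably caused the damage. The spares may share it, but quality often varies greatly between individuals.

First, tally the 65 passing samples by site. Aim for at least six to eight good individuals each, which is usually enough for population structure, and then proceed as follows:

- Move the spares to fresh 95% or absolute ethanol at -20 °C. Extract a few first, choosing intact beetles, drying off the ethanol and crushing the head and thorax. Digest overnight with proteinase K, purify with columns or beads and elute in 30 to 40 µL.
- Rank the flagged extracts by fragment size. Those with much of their DNA above about 5 kb are often usable, whereas smears mostly below 1 kb are poor ddRAD candidates.
- Conserve material. You have 80 to 320 ng per extract, and protocols commonly use about 100 ng, so the weakest allow only one attempt. A bead cleanup at about 0.5× removes short fragments but costs yield, so reserve it for the richer extracts.
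- Pilot about 12 to 16 samples spanning good, borderline and re-extracted DNA, with a couple of duplicates, and compare shared loci and missing data.

For the full run, pool samples of similar quality so that good ones don't take most of the reads, and spread sites across pools. Check afterwards that your results hold without the poorest samples, because allele dropout can lower heterozygosity and mimic site differences.

If a site still falls short, low-coverage whole-genome sequencing, given a suitable reference, or capture of RAD loci (hyRAD) tolerates fragmented DNA much better. Either should be applied across all eight sites, so hold back some spares until the pilot is assessed.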